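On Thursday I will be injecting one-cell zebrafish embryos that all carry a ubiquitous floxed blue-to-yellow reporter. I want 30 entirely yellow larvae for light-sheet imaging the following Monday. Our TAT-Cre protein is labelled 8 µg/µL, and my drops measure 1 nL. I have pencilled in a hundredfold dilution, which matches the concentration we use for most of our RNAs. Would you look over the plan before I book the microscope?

Dilute it only eightfold, mixing 1 µL of stock with 7 µL of ultrapure water on ice. Each 1 nL injection into the cell then delivers 1 ng. Your hundredfold dilution would supply 80 pg, too little for visible switching, probably because protein lacks the amplification that translation gives RNA. Even 0.5 ng yields mostly mosaics, so err towards 2 ng if unsure. Serious toxicity is expected around 10 ng. At 1 ng, about two thirds should be healthy and wholly yellow, so inject 60 and keep those with no blue remaining.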